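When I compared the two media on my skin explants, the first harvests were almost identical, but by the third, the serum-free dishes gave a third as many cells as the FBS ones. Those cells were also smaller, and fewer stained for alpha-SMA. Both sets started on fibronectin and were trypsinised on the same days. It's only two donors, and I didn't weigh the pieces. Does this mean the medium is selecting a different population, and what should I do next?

Not necessarily. With matching first harvests, I'd first suspect that trypsin is stripping the fibronectin, which FBS replenishes and serum-free medium may not. That's unconfirmed for skin, so look for clumps near the pieces and bare plastic beyond. Poor attachment could explain fewer, smaller cells with less alpha-SMA. Serum also promotes alpha-SMA through TGF-beta, and unquenched trypsin may contribute, so use soybean inhibitor.

Next time, weigh the pieces and split them between plain refeeding and recoating in each medium, ideally with three or more donors. To recoat, rinse after each harvest, cover the dish and pieces with 10 µg/mL fibronectin in PBS for 30 minutes at 37°C, then feed. Compare viable cells per milligram at each harvest. Recovery with recoating would implicate the surface.

To test selection, plate harvested cells at equal density on fresh fibronectin, swap half into the other medium for a week, and restain. If size and alpha-SMA follow the new medium, it's a reversible state. Persistent differences suggest selection or lasting activation.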